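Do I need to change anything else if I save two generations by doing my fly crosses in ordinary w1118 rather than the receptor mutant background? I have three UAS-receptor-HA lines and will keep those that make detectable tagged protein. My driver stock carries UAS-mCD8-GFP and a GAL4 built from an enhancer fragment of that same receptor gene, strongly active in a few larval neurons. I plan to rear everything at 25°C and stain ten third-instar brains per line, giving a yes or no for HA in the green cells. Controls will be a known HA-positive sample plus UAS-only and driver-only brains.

Using w1118 leaves the endogenous receptor in the cells you will stain. What could it do to the tagged version? It might compete for partners or trafficking machinery and alter where the protein sits or how much accumulates. That would matter for localization or rescue, but you are asking only whether HA is detectable, and the native receptor carries no HA. Competition severe enough to erase a strongly driven product is a small risk.

The driver comes from the same gene, so could receptor feedback change its activity? Possibly, but the fragment is a separate transgene that does not require a mutant locus, and mCD8-GFP reports its activity in each brain you score. Green cells tell you that GAL4 has worked in that very background. Nor does sharing an enhancer make the native protein a source of false signal.

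The GFP construct also adds a second UAS target and another membrane protein. With a strong driver, one extra target is unlikely to exhaust GAL4, and the same load would be present in the mutant. The white mutation affects pigment precursor transport and some aspects of neural physiology, but gives little reason to expect failure of tagged protein production. Rearing at 25°C supports good GAL4 activity without heat stress.

What about fixation and staining? Fixative can mask an epitope, and antibodies can stick to brain tissue, but neither problem is created by changing the background. The known positive sample shows whether the stain worked, driver-only brains reveal nonspecific signal and GFP bleed-through, and UAS-only brains reveal leaky expression. Because GFP directs you to the few relevant neurons, ten brains per line is ample for a yes or no.

Save the two generations and do the crosses in w1118, with the rest of your plan unchanged.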